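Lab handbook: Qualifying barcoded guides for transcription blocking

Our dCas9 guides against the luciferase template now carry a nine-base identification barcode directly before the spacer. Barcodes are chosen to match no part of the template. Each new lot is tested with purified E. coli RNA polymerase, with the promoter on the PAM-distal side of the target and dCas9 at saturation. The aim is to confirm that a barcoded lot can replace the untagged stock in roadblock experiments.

The barcode is an unpaired 5′ tail facing the polymerase. Such tails increase read-through, probably by helping the guide peel off its DNA.

1. Measure read-through beside the untagged stock under identical chase conditions, because saturated binding does not prevent eviction.
2. Test each barcode separately, because the evidence is sparse and the effect's size is unpredictable.
3. Omit barcodes when lots must behave alike, since extra dCas9 will not compensate.
4. For tighter blocking, substitute a six- or seven-nucleotide inverted repeat, because it pairs with the displaced DNA strand and bridges the bubble.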